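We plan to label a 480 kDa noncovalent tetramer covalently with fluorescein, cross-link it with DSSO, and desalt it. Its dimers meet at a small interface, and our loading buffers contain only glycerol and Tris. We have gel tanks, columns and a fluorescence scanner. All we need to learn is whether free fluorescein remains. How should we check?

Best answer: People often worry that tracking dye will mask the signal, but your buffers have none. A subtler concern is that separations break weak associations, much as antibody fragments possibly slip off their antigen during purification and go uncounted. Indeed, a DSSO-treated complex can split on a native gel while staying whole in solution, so judging its assembly calls for size exclusion.

To mislead you, however, splitting would have to change the thing that you're scoring. Tetramers, dimers and monomers all keep their covalent label and all run far behind free dye. Use an ordinary native gel, with a lane of fluorescein alone. Stop before the dye runs off, scan at once, and look for signal level with that standard.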